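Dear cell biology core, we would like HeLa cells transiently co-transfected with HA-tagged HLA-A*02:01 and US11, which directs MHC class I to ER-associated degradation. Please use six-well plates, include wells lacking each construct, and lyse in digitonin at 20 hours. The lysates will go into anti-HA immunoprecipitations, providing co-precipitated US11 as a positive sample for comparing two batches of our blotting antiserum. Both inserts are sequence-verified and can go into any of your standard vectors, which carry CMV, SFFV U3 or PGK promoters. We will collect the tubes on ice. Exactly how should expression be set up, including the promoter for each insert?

The useful product here is US11 bound to HA-tagged heavy chain at the moment of lysis. That creates a small difficulty, because US11 destroys the very protein used to pull it down. HLA-A*02:01 is an efficient substrate, so abundant US11 with modest heavy chain expression could give excellent degradation and very little material on the beads.

We therefore want heavy chain made faster than the cell can dispose of it. CMV is normally the strongest of these promoters in HeLa, making it the natural choice for the HLA insert. Putting US11 under PGK would spare more heavy chain, but it would also reduce the protein you need to detect. Degradation depends on host machinery of limited capacity, so strong expression of both partners, with the HLA plasmid in excess, should let complexes accumulate.

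A proteasome inhibitor adds little to that arrangement, since some of the rescued heavy chain would already have left the membrane and parted from US11. Endogenous class I will compete for US11, but the overexpressed bait should outnumber it. Digitonin generally preserves such membrane complexes, and twenty hours allows ample expression. Your wells lacking each construct will reveal nonspecific binding and antiserum cross-reactivity, so no further controls are needed.

Use CMV for both inserts. Transfect HeLa at 70–80% confluence with 1.5 µg HA-HLA-A*02:01 plasmid and 0.5 µg US11 plasmid per well, replacing omitted constructs with empty vector. At 20 hours, lyse in cold 1% digitonin buffer with protease inhibitors, clarify, and hold on ice. I am fairly confident this will give detectable co-precipitated US11, although the exact ratio is a judgement.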